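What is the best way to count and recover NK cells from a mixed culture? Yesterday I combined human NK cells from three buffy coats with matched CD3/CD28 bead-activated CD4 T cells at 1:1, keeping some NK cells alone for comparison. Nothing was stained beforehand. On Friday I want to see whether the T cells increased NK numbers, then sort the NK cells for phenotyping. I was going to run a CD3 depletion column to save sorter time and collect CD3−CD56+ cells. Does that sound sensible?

I would skip the column and change the gate. NK cells sharing a well with activated T cells can end up wearing their CD3, and can stain weakly for CD4 as well. Your gate might cost you a few percent or as much as two fifths, probably including cells that were helped, while leaving your controls intact. The column may pull out those cells too, and switching to CD4 or CD5 exclusion is no safe fix.

On Friday, do this:

1. Loosen cell pairs with EDTA and pipetting. Use a viability dye plus CD56, NKp46, CD16, CD3 and CD4, and be strict about live singlets.
2. Identify NK cells by what they have, namely CD56 plus NKp46 or CD16. Some activated T cells express CD56, and some NK cells lack CD16, so neither is enough alone.
3. Finish with a CD3 versus CD4 plot, using the T cells in that very sample as your reference. Drop anything equally bright and keep everything dim or negative. Don't take the cutoff from your NK-only tube or an FMO, or you will lose the same cells again. Anything bright for both NK and T markers is probably a pair.
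4. Count all conditions with that gate. For each buffy coat, also report 1 − (strict count/inclusive count), the share a CD3-negative gate would miss.
5. Rerun some sorted cells. As a working target, at least 95–98% of live cells should have NK markers, with T cells and pairs below about 0.5%. Faint CD3 alone is not contamination.
6. If dim and bright run together, collect the dim cells separately, look for single cells under a microscope, and compare CD5, CD4 and CD40LG RNA with sorted T cells. You should find very little.

The evidence here is slim, and this dye-free gate is a reasoned workaround. Check it next time by CFSE-labelling all the NK cells before mixing, adding T-only wells, and gating on the dye with allowance for division.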